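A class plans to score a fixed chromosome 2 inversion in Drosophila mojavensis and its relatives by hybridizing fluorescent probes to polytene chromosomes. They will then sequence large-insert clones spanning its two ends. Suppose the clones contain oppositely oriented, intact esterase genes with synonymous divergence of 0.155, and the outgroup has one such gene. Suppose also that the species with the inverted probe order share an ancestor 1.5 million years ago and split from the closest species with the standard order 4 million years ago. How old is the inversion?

Divergence between two gene copies records the time since they duplicated, whether the sequences come from clones or whole genomes. It dates an inversion only if the two events coincided.

Question 1. Why does the outgroup's single gene fail to establish that they coincided?

Answer. Staggered breaks can create inverted copies during an inversion. However, a gene can also duplicate after the outgroup branches off, with a later inversion carrying one copy to each end. The outgroup looks the same either way. In Drosophila, copies can predate the inversion and so exaggerate its age, a gap whose evidence is the synonymous divergence of a lone gene pair.

Question 2. What should the class calculate, and in what order?

Answer. First and most importantly, they should put the probe results on the dated species tree. An inversion normally arises before its carriers' common ancestor and after their split from the closest noncarrier. That gives 1.5 to 4 million years, a range as trustworthy as the species dates.

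Next, they should align the clones with each other and with an uninverted genome, beginning with BLASTN at word size 7 and an E-value of 1e-3. A gene family tree must confirm that the two esterases are co-orthologs of the outgroup gene.

Finally, they should apply T = K/(2r), using synonymous sites for these genes and noncoding sites for any separate duplicated segment. With r = 0.0111 substitutions per site per million years, the esterases give 0.155/0.0222, or about 7 million years.

Question 3. How should the disagreement be handled?

Answer. A date inside the range would have served as a working estimate, but this one is clearly older. Finding adjacent orthologs of both esterases in the closest noncarrier would show that duplication came first, whereas finding one would be inconclusive. The range applies whether an older duplication or clock error is responsible. The class should report 1.5 to 4 million years for the inversion and, separately, about 7 million for the duplication.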